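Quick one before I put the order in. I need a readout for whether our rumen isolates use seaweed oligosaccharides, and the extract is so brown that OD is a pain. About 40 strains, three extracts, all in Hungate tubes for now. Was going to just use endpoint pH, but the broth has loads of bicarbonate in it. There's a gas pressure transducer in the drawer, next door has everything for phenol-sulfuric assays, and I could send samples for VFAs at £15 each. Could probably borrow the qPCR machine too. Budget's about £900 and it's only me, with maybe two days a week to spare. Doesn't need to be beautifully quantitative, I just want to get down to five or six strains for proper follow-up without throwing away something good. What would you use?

I'd use the gas transducer for the screen, then spend the money on VFAs for the shortlist. Pressure ignores colour, works directly on Hungate tubes and costs almost nothing. Your bicarbonate actually helps, because fermentation acids release CO2 from it, so even strains that make little gas themselves should register.

Give each strain the three extracts, a no-substrate control and a glucose or cellobiose control. In duplicate that's 400 tubes, so run four batches of ten strains. Use identical volumes, say 10 mL with 0.5% extract carbohydrate and a 2% inoculum, and include uninoculated tubes of each extract in every batch. Warm to 39°C, vent to zero, then read at about 24 and 72 hours and a week, or whatever consistently fits your days. Vent after each reading and sum the values. Keep the tubes in a water bath while measuring, since cooling changes the pressure, and replace tired septa.

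Subtract the no-substrate value and any gas from the extract alone, then rank both by net gas and relative to the sugar control, so that slow growers get a fair chance. Freeze 1 to 2 mL of supernatant from every tube at the end.

Your budget covers 60 VFA samples, but I'd send about 45 and keep the rest for consumables. That allows roughly 20 strains on their best extract with matched no-substrate controls, plus blanks. Include borderline strains as well as winners, and ask for lactate and succinate, which standard VFA runs often miss.

The main trap is growth on mannitol or free sugars in the extract, so check finalists by TLC for loss of the oligosaccharides themselves. Phenol-sulfuric is the fallback if the transducer proves unreliable, though it needs colour blanks and can miss partial use. I'd skip pH and qPCR, as one is too buffered and the other too laborious.

Try a few strains first to check that the sugar control clearly separates from background. Keep stocks of the negatives, and if you end up short of hits, retest some in a different basal broth. A medium can hide oligosaccharide use even when the sugar control is fine, though it's uncertain whether that affects rumen strains.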